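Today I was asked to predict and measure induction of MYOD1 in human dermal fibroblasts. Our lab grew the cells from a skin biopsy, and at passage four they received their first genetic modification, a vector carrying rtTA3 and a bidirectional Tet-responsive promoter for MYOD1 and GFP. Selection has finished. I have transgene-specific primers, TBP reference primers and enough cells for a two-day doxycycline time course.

Before trusting the vector map, I should consider what the host already contains. Lines immortalized with Tet-Off, such as HGrC1, express tTA, which drives a Tet-responsive promoter without doxycycline and probably leaves little room for induction. These fibroblasts came from our own biopsy, however, and this vector is the first thing introduced into them. Human cells have no tTA of their own. The ordinary prediction applies, so I expect a low baseline and a rise of roughly 10-100-fold. There is no reason to screen for tTA or change switches.

1. I will plate matched wells in medium with tetracycline-free serum, since stray tetracyclines could activate rtTA3. I will set up three independent repeats.

2. I will add 1 µg/mL doxycycline to half the wells and vehicle to the rest, refreshing both after a day. Unmodified fibroblasts will receive the same treatments to reveal effects of the drug itself.

3. At 0, 24 and 48 hours, I will photograph GFP at a fixed exposure and harvest RNA.

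4. I will treat the RNA with DNase and include controls without reverse transcriptase, so that vector DNA is not counted as transcript. I will check that both primer pairs amplify with close to 100% efficiency and that TBP stays steady.

5. For each sample, I will calculate ΔCt as transgene Ct minus TBP Ct. Induction at each time is 2^(untreated ΔCt − treated ΔCt), so my prediction corresponds to a drop of about three to seven cycles.

6. I will report baseline ΔCt beside the fold changes and confirm that untreated expression is a small fraction of the treated level. If transcript is scarce in both, I will check delivery, rtTA3 expression and the drug stock.

With that routine confirmation, the vehicle wells can serve as uninduced controls. I can plate the cells tomorrow.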